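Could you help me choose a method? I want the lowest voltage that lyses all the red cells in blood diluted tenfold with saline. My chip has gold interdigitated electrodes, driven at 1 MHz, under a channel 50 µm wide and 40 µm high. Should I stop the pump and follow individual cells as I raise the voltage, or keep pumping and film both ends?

Your field varies from place to place, and it can move the things it is meant to destroy. Targets that are pushed towards the weak regions, and left there, escape most of the treatment. Here negative dielectrophoresis drives cells off the electrode edges and onto the centres, so stopping the pump would give you too high a threshold, or none.

Keep pumping, because flow carries cells over edge after edge and lyses them at voltages that parked cells survive. Start at 10 µL/hr, about 1.4 mm/s, and 20 Vpp. After several transit times, check that cells enter but neither leave nor accumulate. Step down by 1 V until survivors emerge, cooling between runs and rejecting any that approach 50 °C. Then repeat at other speeds, and report each threshold with its speed.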